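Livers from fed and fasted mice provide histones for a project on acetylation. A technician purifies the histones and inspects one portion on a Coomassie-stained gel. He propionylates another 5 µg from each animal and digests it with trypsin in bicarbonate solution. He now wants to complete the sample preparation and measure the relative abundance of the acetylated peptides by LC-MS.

1. When does the standard phenyl isocyanate (PIC) labeling step need strengthening?

It falls short on peptides extracted after in-gel digestion, leaving some N-termini free and weakening the labeled peaks. Such samples call for a 5% stock and 90 minutes.

2. Do the liver samples belong in that category?

They do not. The stained gel served only to inspect a separate portion, while the material being measured was purified and digested in solution. Nothing shows that such digests require the extra reagent or time.

3. What should the technician do?

He should follow the normal procedure. Working in a fume hood, he adds 3 µl of fresh 1% (v/v) PIC in acetonitrile to 10 µl of digest buffered at pH 8.5. After 60 minutes at 37 °C, he acidifies with 8 µl of 1% trifluoroacetic acid, dilutes and desalts. A routine search allowing variable N-terminal PIC lets him check labeling before he compares the fed and fasted animals.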